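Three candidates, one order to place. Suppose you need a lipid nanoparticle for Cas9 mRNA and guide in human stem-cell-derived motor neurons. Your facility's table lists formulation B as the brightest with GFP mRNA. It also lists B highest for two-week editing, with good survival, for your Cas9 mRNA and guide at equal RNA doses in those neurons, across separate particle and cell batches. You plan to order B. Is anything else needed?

**Check:** Look at what supports the choice. Trouble arises when GFP alone decides the shortlist, because in such neurons a far brighter formulation can edit less than half as well. Dimmer candidates then need testing with the editor before being dropped.

**Assessment:** Your table already compares the candidates with your editing cargo in your cells, at matched dose and time. It covers survival and repeat batches too, and editing agrees with brightness.

**Action:** No further comparison is needed for this cargo and cell type. Order B as planned.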